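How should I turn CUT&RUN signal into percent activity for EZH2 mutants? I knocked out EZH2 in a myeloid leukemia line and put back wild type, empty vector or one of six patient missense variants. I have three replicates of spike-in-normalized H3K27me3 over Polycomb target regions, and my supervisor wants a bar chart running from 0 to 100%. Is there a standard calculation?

Add a rescue with catalytically dead EZH2, such as Y731F (check your isoform's numbering), and make that your 0%. Run it alongside the other arms at matched, near-endogenous expression, then calculate within each replicate:

Activity (%) = 100 × (variant − dead)/(wild type − dead).

Empty vector is the tempting zero, but EZH1 protein can rise when EZH2 is lost and fall again when either active or inactive EZH2 returns. Your empty-vector cells may therefore carry compensating methylation that your six variant lines lack. Subtracting it understates their activity, especially for the weakest. If empty vector sat a quarter of the way from dead to wild type, a 40%-active variant would plot at 20%.

Confirm expression by western blot and PRC2 assembly by co-immunoprecipitation for every construct. Flag any failures and compare them with empty vector, since their signal could come from EZH1.

The evidence is limited to one cell line, and EZH1's role is correlative, so blot EZH1 throughout and give empty vector its own bar. If that bar lands at zero, either baseline works.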